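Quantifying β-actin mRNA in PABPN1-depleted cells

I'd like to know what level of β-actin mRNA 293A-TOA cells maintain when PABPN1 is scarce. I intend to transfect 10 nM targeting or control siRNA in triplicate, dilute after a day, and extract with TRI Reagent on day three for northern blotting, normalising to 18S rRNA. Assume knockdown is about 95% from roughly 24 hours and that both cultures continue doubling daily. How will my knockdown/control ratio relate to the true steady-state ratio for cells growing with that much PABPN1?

Your ratio should be close to the true steady-state ratio, with any remaining lag probably smaller than the scatter between northern blots.

The main question is whether a long-lived message like β-actin has had time to adjust, since RNA made before depletion would pull the ratio towards one. You have about 48 hours at low PABPN1, and the old RNA is removed by both decay and growth. Two doublings alone reduce its contribution per cell to a quarter. With a half-life of roughly 12 hours, decay cuts that a further sixteenfold, leaving about 2% of the original difference from steady state. Even with a 24-hour half-life, only about 6% remains. A true ratio of 0.50 would therefore read as roughly 0.51 to 0.53.

Both cultures grow at the same rate, so they share this dilution, and 18S is a reasonable reference because ribosome content should be similar. Report the mean 18S-normalised knockdown/control ratio, with its spread across your triplicates, as the level maintained at about 5% of normal PABPN1.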